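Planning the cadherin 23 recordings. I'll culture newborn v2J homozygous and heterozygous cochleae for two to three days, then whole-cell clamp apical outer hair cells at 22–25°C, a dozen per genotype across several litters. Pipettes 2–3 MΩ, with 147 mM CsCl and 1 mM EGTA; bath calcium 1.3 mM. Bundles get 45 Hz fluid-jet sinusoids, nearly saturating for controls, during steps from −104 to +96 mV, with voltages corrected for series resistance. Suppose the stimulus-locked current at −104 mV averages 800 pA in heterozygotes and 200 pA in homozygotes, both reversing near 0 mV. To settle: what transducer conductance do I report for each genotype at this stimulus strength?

The obvious reading is a chord conductance, the current divided by the driving force. With reversal near 0 mV and voltages already corrected for series resistance, the driving force is 104 mV. Heterozygotes give 800 pA / 104 mV = 7.7 nS, and homozygotes give 200 pA / 104 mV = 1.9 nS.

Could the smaller current just be the jet rocking the cell and disturbing the seal? Steady leak drops out of a stimulus-locked measurement, but a rhythmic leak would not, and it would also reverse near 0 mV, so the reversal potential can't separate the two.

The size required makes this unlikely. A seal of roughly 1 GΩ or better passes at most about 100 pA in total at this voltage. To supply another 200 pA, it would have to fall to roughly 350–500 MΩ and recover 45 times a second, reproducibly, in a dozen cells from several litters. Seals disturbed that badly tend to become noisy, drift and fail, which would be obvious in the holding current. The jet is also aimed at the bundle, while the pipette seals onto the basolateral membrane below the apical surface, and the stimulus is an ordinary one that only nearly saturates controls. Both genotypes get the same jet, and losing cadherin 23 affects bundle links, giving no reason to expect weaker seals. Seal movement is not a credible source of a consistent 200 pA response.

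The straightforward calculation holds. I'll work out conductance cell by cell for the error estimates and give the conditions as −104 mV, 1.3 mM bath calcium and a 45 Hz stimulus nearly saturating for controls. At this stimulus strength, I'll report about 7.7 nS for heterozygotes and 1.9 nS for homozygotes, a 75% reduction.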